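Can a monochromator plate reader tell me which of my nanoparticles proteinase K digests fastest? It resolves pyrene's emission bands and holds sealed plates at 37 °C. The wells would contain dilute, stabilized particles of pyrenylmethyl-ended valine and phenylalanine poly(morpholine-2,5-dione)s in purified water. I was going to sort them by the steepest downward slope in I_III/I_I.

Sort by time to the maximum. With these particles the ratio rises from about 0.6, peaks, and then sinks partway, so a downward slope misses the main response. Excite at 339 nm and follow 387 nm over 376 nm beyond the peak. That peak is not completion, as about a third of the light scattering count rate remains.

First incubate phenylalanine particles with and without 2 mM NaOH for 24 hours at 37 °C. If only treated samples rise and lose count rate, call the earliest enzyme peak fastest. Otherwise, rely on dynamic light scattering.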